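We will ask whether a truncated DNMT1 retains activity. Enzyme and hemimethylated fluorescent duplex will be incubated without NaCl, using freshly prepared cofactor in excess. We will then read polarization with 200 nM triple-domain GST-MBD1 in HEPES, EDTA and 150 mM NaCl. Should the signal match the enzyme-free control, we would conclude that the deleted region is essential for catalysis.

Spent cofactor is an unlikely source of a false negative, since yours will be fresh and plentiful. The weaker link is the assumption that a reporter with several binding sites will leave starting material alone. Sites acting together can secure an otherwise poor ligand, probably through accumulated charge contacts. Your hemimethylated substrate may thus be bound before any methyl group is transferred, and a fully active truncation would be declared dead.

I could not accept that conclusion as proposed, because tandem MBD1 can have next to no methylation preference at 150 mM NaCl. Finish each reaction with an equal volume of 3 µM reader in 800 mM NaCl, giving 1.5 µM and 400 mM. Reports from other groups are mixed, so establish that synthetic substrate and product separate in your hands, and that their mixtures read linearly, adjusting salt and reader if necessary. Interpret an unchanged signal only once those standards work and full-length enzyme produces a rise.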